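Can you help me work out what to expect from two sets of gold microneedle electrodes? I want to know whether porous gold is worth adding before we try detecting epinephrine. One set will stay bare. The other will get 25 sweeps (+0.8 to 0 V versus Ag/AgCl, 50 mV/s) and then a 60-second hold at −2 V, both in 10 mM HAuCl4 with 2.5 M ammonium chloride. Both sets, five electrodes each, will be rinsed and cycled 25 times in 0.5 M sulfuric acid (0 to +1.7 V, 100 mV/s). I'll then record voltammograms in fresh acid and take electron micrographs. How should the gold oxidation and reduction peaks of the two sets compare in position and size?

Let's start with what makes these peaks. Going positive, we form a thin oxide on whatever gold the acid touches, and coming back we reduce it. Position mainly reflects the chemistry, while charge reflects wetted area. The sweeps deposit gold, and the −2 V hold deposits more around hydrogen bubbles, which should leave a porous layer. If we got only a smooth coating, the two sets would look nearly identical.

Could something else enlarge the signal? Chloride trapped in the pores could dissolve gold and add anodic current, while oxygen evolution adds more near +1.7 V. Rinsing, 25 cycles and fresh acid should leave little chloride, and integrating the baseline-corrected reduction peak largely avoids both contributions.

Could we lose the signal instead? Acid cycling coarsens fine pores, but it would have to flatten most of the deposit to erase the difference. That is unlikely in 25 cycles, and the micrographs will show what survived.

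So we expect similar positions in both sets, with broad oxidation at roughly +1.1 to +1.4 V and a sharper reduction peak near +0.9 V versus Ag/AgCl. The porous set may show different oxidation shoulders and shifts of tens of millivolts, but its peaks should be much larger, as a rough estimate severalfold to tens of times. The ratio of reduction charges gives our area gain, with about 400 µC/cm² as an approximate conversion. That would justify trying porous gold for epinephrine, although the sensing gain may be smaller because diffusing epinephrine will not use all the internal surface.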